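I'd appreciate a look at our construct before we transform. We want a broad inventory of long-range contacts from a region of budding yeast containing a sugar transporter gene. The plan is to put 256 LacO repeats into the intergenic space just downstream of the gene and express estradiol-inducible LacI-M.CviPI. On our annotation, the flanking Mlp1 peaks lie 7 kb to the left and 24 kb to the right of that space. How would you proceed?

The number of distant contacts that a methylation viewpoint detects in budding yeast depends on its distance along the chromosome from a nuclear pore attachment. Within about 3 kb, it finds several-fold to over tenfold fewer than at about 6–9 kb, although local counts are similar. That causes trouble for a broad survey when inserting beside a gene also means inserting beside an attachment. Your nearest Mlp1 peak is 7 kb away, and the other is much farther, so your chosen site is already at a working distance.

1. Keep the downstream insertion point. You have accounted for the peaks in both directions, and there is no call to add another offset. The relevant distance is measured from the attachment, however near the gene happens to be.

2. Integrate the 256 repeats and verify the junctions and array length as you normally would. Keep a strain with the enzyme but no array as the background control.

3. Grow both strains under the same conditions and induce LacI-M.CviPI with 2 nM β-estradiol for two hours. These conditions work with your array at this spacing.

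4. Map methylation at matched sequencing depth and call contacts against the control. List local contacts separately from long-distance ones, meaning those more than 30 kb away or on different chromosomes.

5. Label the inventory with the insertion coordinate and note the 7 kb distance to Mlp1, so that readers can compare it sensibly with other viewpoints. Expect many entries to be pore-associated regions that unrelated viewpoints also detect. They are contacts of this position, and their appearance does not imply a special relationship with the transporter gene.

The construct suits your purpose as drawn, so go ahead with the transformation.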